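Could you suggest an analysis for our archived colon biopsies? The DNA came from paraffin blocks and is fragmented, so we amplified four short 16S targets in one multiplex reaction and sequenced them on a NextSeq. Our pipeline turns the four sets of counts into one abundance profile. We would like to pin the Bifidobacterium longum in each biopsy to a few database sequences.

Amplicon counts reflect primer efficiency and sequencing mistakes as well as abundance. A model fitting all four targets can explain those distortions by adding references, so one target sometimes resolves a species better.

Profile each biopsy five times with identical settings: once per target and once combined. Each time, take every B. longum group, divide its frequency equally among its references, and normalize within the species to get p. Compare the effective candidate counts, exp(−Σ p ln p). Report all five, treating the lowest-scoring list as tentative and checking it against the other targets' reads.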